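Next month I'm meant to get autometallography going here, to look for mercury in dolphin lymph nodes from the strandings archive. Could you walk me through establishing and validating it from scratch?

I'd use Danscher's silver lactate method on paraffin sections and validate it against elemental analysis. Allow about four weeks.

1. Start the gum arabic now, as a 50% stock takes about five days to dissolve. Filter through gauze and freeze aliquots. Soak glassware in 10% nitric acid, rinse in ultrapure water, and avoid metal racks.
2. Choose controls. Adult dolphin liver with known high mercury makes a good positive, and chemically confirmed low-mercury calf tissue a negative. Exclude anything fixed in B5 or Zenker's, which contain mercury, and record decomposition and storage time.
3. Cut 5 µm sections onto adhesive slides, dewax and rehydrate. Dip in 0.5% gelatine and dry. Skip sulfide treatment, which brings up zinc and other metals.
4. Mix 60 mL gum arabic, 10 mL citrate buffer (25.5 g citric acid monohydrate and 23.5 g trisodium citrate dihydrate per 100 mL), and 0.85 g hydroquinone in 15 mL water. Just before use, add 0.11 g silver lactate in 15 mL water, protected from light.
5. Develop in darkness at 26 °C. Try 30, 45, 60 and 75 minutes, then choose the longest time that leaves negatives clean and grains distinct.
6. Wash at 40 °C to remove the gelatine, fix in 5% sodium thiosulfate for ten minutes, rinse, and counterstain lightly with haematoxylin. Collect the silver waste.
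7. Compare each node with an undeveloped neighbouring section, because carbon, haemosiderin, formalin pigment and native mercury selenide can already look dark. Expect signal mainly in macrophages.
8. Map adjacent unstained sections from about six animals, spanning negative to strong. Use LA-ICP-MS for mercury, selenium, silver and bismuth, since dolphins also accumulate silver. SEM with EDS is a cheaper option for heavy deposits. Maps give only candidates for the grains, so if silver appears, pretreat another section with potassium cyanide, rinse well and stain. Loss of grains supports silver, while persistence points to mercury or bismuth. Follow your cyanide safety procedures and keep it away from acids, including the developer.
9. Repeat on three days with blind scoring, then include both controls in every run.

If the developer greys early, suspect dirty glassware first. Once silver and bismuth are excluded, report results as semiquantitative inorganic mercury, because the stain largely misses methylmercury. An unstained node can therefore still map positive without the stain having failed, so don't use staining to choose which animals to rule out.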